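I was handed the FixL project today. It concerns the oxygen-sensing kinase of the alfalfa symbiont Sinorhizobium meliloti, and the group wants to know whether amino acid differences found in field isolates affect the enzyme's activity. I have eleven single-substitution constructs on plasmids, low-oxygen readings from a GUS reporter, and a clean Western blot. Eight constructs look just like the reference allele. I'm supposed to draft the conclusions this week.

I can't call those eight neutral yet. A much slower FixL might still phosphorylate enough FixJ to give maximal GUS. The blot only establishes abundance, and repeating the cultures would reproduce any masking.

I need autophosphorylation rates from purified variants, with wild type and a phosphoacceptor histidine-to-alanine control. I'll run at least three [γ-32P]ATP time courses in the linear range under low oxygen, fit background-subtracted label per protein, and divide each slope by wild type's. A clearly reduced rate counts even with normal GUS. Until then, my draft will say "supports reporter induction; kinase activity undetermined."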